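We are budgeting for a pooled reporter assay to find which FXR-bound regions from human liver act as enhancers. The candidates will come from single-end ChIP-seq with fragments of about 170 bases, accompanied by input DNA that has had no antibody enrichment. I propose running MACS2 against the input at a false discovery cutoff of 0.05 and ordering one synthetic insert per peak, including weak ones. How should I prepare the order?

Find out which peaks owe their presence to the input before you pay for inserts. A control is meant to remove false calls, yet in one human liver FXR dataset it gives about eight times more peaks at your cutoff than no control does. It isn't yet clear how typical that is. If your data behave similarly, most of your budget will go on the additions, so you need evidence that they reflect binding.

Start by fixing fragment length with `--nomodel --extsize 170`. This changes little if the automatic estimate is close, but a far too short estimate gives around six times more peaks in a mouse liver FXR dataset controlled with nonspecific IgG.

Next, run MACS2 at `-q 0.05` once with `-c input.bam` and once without. Use the same effective genome size and other settings. Subtract the blacklist of known artifact regions from both results.

Then list the additions with `bedtools intersect -v -a controlled.bed -b uncontrolled.bed`. Totals alone won't do, because losses can mask gains. If there are few additions, order from the controlled list.

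If there are many, look at how deeply the input was sequenced. Scan the additions for the FXR motif, and scan random regions matched for size and base composition at the same threshold. Compare the fractions with a hit. A height filter cannot replace this step, since noise peaks were picked for high counts too. Also view the peaks that input removed, treating those with a matching input pileup as artifacts.

When the additions clearly beat the random regions, keep the control and include them. When they are mainly flat and motif-poor, first try a better input, or the no-control list with input pileups removed. Repeat the inspection on that list, and order from it if it fares better and still includes established FXR targets such as NR0B2 and ABCB11.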